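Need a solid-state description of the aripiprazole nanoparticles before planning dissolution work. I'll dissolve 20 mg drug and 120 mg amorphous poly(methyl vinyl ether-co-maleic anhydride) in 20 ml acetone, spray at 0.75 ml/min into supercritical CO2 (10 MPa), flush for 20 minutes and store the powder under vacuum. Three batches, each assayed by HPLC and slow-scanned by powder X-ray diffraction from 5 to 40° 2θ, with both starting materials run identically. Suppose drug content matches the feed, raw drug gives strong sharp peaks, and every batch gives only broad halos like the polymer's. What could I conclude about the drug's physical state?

I first want to know whether crystalline drug would be visible in this much polymer. The feed is 20 mg in 140 mg of solids, or about 14% by weight, and HPLC confirms that the drug stayed in the powder instead of leaving with the acetone and CO2. If it were all crystalline, its peaks would be roughly a seventh as intense as those of the pure drug. The raw material diffracts strongly, and a slow scan typically detects roughly 1 to 3% crystalline material by weight, so those peaks should stand clearly above the halo. Dilution could hide perhaps a tenth to a fifth of the drug as crystals, but not most of it. A different polymorph or solvate would give its own peaks within this angular range.

I also wonder whether the crystals could be too small to give sharp reflections. With copper radiation, a 50 nm crystallite broadens peaks by only about 0.2°, and a 20 nm one by about 0.4°. To merge into the halo, ordered domains would need to be just a few nanometres across, only a few unit cells, where the distinction from amorphous material starts to lose meaning. Rapid precipitation alongside a sixfold excess of glassy polymer makes arrested crystallisation much the likelier explanation.

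I would conclude that the aripiprazole is predominantly amorphous in all three batches, and describe the product as X-ray amorphous at about 14% loading, with no detectable crystalline drug. That is a sound basis for planning dissolution work. The patterns alone do not distinguish molecularly dispersed drug from small amorphous drug-rich domains, so I would stop short of calling it a solid solution.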